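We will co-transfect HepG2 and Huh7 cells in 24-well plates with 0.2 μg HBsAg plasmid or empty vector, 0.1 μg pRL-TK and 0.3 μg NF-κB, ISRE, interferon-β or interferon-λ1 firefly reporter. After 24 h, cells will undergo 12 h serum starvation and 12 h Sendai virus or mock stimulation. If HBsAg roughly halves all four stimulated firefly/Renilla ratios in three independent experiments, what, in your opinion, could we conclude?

Let's write down what the four ratios share, starting with the denominator. If HBsAg doubled Renilla, all four would halve with no change in signalling. The TK promoter can respond to co-expressed proteins, but we would need a consistent doubling, which is the less likely explanation and would be obvious in the raw counts. It should also lower the mock ratios. Promoter competition or general toxicity would tend to reduce both luciferases and largely cancel.

They also share the stimulus. Sendai activates IRF3 and NF-κB through RIG-I and MAVS, and these reporters all lie downstream, so they are not four independent targets. One early change could halve them all, including reduced viral RNA production in cells burdened with HBsAg. That limits what we can say about mechanism without undoing the observation.

Provided raw Renilla is comparable and induction over mock falls, we can conclude that HBsAg expression dampens Sendai-induced NF-κB and interferon reporter activation by about half in these cells, most simply at a shared upstream step. We would next measure Sendai RNA and endogenous interferon transcripts, then stimulate with active RIG-I, MAVS or TBK1 to locate the effect.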